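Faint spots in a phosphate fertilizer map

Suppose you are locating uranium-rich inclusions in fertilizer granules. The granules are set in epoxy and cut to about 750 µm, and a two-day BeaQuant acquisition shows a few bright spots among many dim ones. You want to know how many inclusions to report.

Polish to under about 100 µm and reacquire. Air pockets create weak false spots in thick epoxy-mounted quartz, so thinning is the first remedy for fertilizer too. A brightness threshold alone would admit them.

Split the entire acquisition into 25 equal periods and plot each spot's fraction of counts per period. As groups, pockets rise for hours and then flatten, dust fades, and long-lived grains stay constant. Check this against confirmed inclusions, remote pockets and intact blank resin in the same acquisition. Reject rising spots as probably false only when the pockets rise and the other two hold constant.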